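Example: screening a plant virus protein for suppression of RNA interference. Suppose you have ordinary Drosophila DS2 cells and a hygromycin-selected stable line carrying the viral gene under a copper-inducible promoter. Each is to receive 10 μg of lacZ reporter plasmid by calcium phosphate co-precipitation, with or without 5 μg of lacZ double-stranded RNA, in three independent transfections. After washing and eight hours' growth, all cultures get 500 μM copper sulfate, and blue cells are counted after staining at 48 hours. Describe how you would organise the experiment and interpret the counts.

Your comparison rests on four conditions: each line with reporter alone and with reporter plus dsRNA. Run all four together in each transfection, at matched density and without hygromycin during the assay. Dividing the blue fraction with dsRNA by the fraction without it, within each line, should largely cancel differences in transfectability and copper response.

That ratio would not cancel a difference in silencing ability caused by making the stable line. However, hygromycin acts on translation, and its resistance enzyme simply modifies the drug, so neither gives cells an evident reason to lose Dicer-2 or Argonaute-2. Stable lines of these cells normally remain competent for RNA interference. To mimic clear suppression, selection would have to disable much of the pathway across the population, which is unlikely, especially in a pool. A similarly selected empty-vector line is a sensible confirmation for a hit. Omitting copper is less useful, because the promoter leaks and your reporter may need copper too.

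Staining also has a threshold, so a line making much more enzyme per cell could stay blue despite equal knockdown. This needs a large expression difference, which should be apparent from the reporter-only plates.

Finally, the dsRNA has at least eight hours' start on induction, and some silencing complexes will already be loaded. That would tend to make rescue partial, and could hide a suppressor acting only at an early step, but would not create a false positive.

I would go ahead, counting several hundred cells per plate and comparing the two lines' ratios. For illustration, a fall from 30% to 3% in ordinary cells but from 30% to 15% in the stable line gives ratios of 0.1 and 0.5, indicating partial suppression by the viral protein. Similarly low ratios mean no detectable suppression under this schedule, in which case confirm protein expression before dropping the candidate.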